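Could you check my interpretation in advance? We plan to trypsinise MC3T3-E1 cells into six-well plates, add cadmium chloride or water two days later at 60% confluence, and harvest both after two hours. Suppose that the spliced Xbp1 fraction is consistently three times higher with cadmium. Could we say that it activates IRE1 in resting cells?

Your cells are moved before they are measured, and handling can provoke behaviour that passes for their normal state. One engineered human line used for electrical recording, for example, blisters its membrane when sheared by pipetting.

To mislead you, however, such a response must still be running when you treat or sample. Replating does make MC3T3-E1 cells splice Xbp1, with a peak near six hours that would inflate a same-day control. It is back to baseline by 24 hours, and your cells will have had twice that long without becoming confluent.

So yes, that result would support activation from rest. Keep your schedule, harvest the wells together, and report each spliced fraction alongside the fold change.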